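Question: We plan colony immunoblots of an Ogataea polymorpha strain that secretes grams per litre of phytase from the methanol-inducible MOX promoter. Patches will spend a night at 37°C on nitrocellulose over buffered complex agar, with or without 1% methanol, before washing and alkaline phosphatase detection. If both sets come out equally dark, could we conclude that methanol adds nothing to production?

Best answer: You would be treating a powerful system without its trigger as one that gives no signal. But a small fraction of a large output can be plenty. Bacterial T7 promoters, for instance, keep working under saturating repressor, possibly by catching polymerase just after DNA replication, and the stronger ones leak more.

Your membrane could gather a night's worth of uninduced phytase, enough to drive the stain to its ceiling. The baseline would read too high, and you might abandon an inducer that greatly improves yield.

So no, equal darkness wouldn't establish equal production. On limited evidence, a strong AOX1-driven Pichia secretor can stain as darkly with no methanol as with 1%, while only a weak one shows a dose response, at roughly 0.05–0.2%. For MOX this is a suspicion to test. Use an empty-vector strain as your negative, and incubate the methanol-free plates separately to exclude vapour. Then compare induced and uninduced cultures of matched density by Western blotting serial dilutions of their supernatants.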